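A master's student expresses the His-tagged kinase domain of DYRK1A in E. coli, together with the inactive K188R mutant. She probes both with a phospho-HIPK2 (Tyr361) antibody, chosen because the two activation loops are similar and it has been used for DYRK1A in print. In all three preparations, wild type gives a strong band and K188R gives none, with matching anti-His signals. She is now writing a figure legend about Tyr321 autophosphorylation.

**1. What can her legend claim?**

It can say: "The phospho-HIPK2 (Tyr361) antibody detected wild type but not K188R at equal loading, indicating tyrosine autophosphorylation. The blot does not identify the residue." K188R loses autophosphorylation everywhere, so binding to any phosphotyrosine would produce this pattern. She should cite the independent mapping of Tyr321 separately.

**2. Don't the similar loops, prior use and replicates settle the site?**

No, because none tests what else the antibody binds. It also recognizes bacterially expressed DYRK1A-Y321F, probably through other phosphotyrosines. That evidence is qualitative, and their share of the wild-type band is unknown.

**3. How could she demonstrate Tyr321 phosphorylation?**

She should express wild type, K188R and Y321F identically, then probe with candidate antibodies, general anti-phosphotyrosine and anti-His. For each phospho-signal, she subtracts the K188R background and divides by the His signal, provided that is well above background. An antibody passes if Y321F loses its band while still autophosphorylating elsewhere. A surviving band means it fails, and subtracting that band cannot give occupancy because the mutation can change activity. If no antibody passes, she needs tandem mass spectrometry.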